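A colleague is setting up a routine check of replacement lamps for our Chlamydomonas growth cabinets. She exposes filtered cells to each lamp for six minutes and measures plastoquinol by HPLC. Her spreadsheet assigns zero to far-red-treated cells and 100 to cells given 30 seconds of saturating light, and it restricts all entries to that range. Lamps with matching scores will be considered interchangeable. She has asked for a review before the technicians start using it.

Remove the spreadsheet's limits and compare lamps by the fraction of total plastoquinone that is reduced. Ordinary growth light can push that fraction to around two-thirds within minutes, whereas the short saturating treatment reaches roughly half. Two lamps with different effects could therefore both be recorded as 100.

Have the technicians divide each extract and treat one portion with 5 mM NaBH₄. The untreated plastoquinol peak divided by the treated peak is the fraction F. The sheet should show F, both reference fractions, and the lamp's spectrum, intensity and exposure time. A later column can hold 100 × (F − F_ox)/(F_red − F_ox), labeled as an index that may exceed 100%, with reference errors propagated.

Confirming the bright reference with DBMIB would not justify the cap. It would support saturation of the quickly accessible pool, but six minutes probably allows exchange with stored plastoquinone too. That mechanism is unproven, so follow any overshoot with a time course that includes total plastoquinone per cell. Keep the equal exposures for all lamps.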